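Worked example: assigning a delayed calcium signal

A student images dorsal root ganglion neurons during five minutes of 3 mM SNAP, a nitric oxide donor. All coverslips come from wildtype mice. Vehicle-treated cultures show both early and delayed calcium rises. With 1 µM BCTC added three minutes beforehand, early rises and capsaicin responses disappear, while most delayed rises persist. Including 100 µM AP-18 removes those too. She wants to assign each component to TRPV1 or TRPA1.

These neurons had working TRPV1 until minutes before the stimulus. That matters because genetic deletion of TRPV1 can nearly eliminate TRPA1's response to SNAP, even with mustard oil responses remaining. Evidence for that effect is limited and varies across labs and agonists, so anyone using knockouts should check it against acute blockade. Brief inhibition largely preserves TRPA1 responses, and the student can read her results in the usual way. She assigns early, BCTC-sensitive rises to TRPV1 and delayed, AP-18-sensitive rises to TRPA1, then reports their frequencies and amplitudes. No rescue experiment is needed.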